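To gauge how strongly neutrophils respond, one stimulates blood and records the light from their oxidative burst. I read that horse blood peaks near an hour, for unknown reasons, while several other mammals peak within about fifteen minutes. A borrowed half-hour recording makes horses look feeble.

Glioma cultures moved into serum also need patience. Cells with and without a gene that keeps them stem-like look similar for weeks, until rare cells carrying it regrow floating spheres. Both measurements understate an ability if they end before it shows.

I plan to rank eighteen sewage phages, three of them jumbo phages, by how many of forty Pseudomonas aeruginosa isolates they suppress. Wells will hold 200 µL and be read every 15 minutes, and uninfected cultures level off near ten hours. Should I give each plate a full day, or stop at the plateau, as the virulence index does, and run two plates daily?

The second option lets something other than the responder set the deadline, and anything slower then resembles a failure. My plateau would be the half-hour recording, and a slow phage the horse. The biology differs, but some Pseudomonas jumbo phages do lyse cultures only after the control reaches stationary phase. I could put my broadest candidate last.

I'll take the full day. For every pair, I'll divide the infected curve's area over 0–24 hours by that of its same-strain control, and count ratios below 0.8 as hits, provided that lies outside control variation. Speed gets its own column, as the first time the cumulative ratio drops below 0.8.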